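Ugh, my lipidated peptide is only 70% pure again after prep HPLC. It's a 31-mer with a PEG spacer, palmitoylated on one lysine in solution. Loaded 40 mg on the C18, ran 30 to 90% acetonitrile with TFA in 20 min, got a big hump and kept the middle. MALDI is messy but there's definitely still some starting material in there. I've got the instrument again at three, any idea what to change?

Load much less and flatten the gradient. Palmitoylation should move the product well clear of starting material, so finding both in one hump suggests overloading or aggregation. For three o'clock, I'd do this:

1. Dissolve 5 mg fully in a little DMSO, dilute towards starting conditions as far as it stays clear, and spin it. A large plug of strong solvent will smear the peak.

2. Use a C4 or C8 if one is available. Otherwise, wash the C18 with 95% acetonitrile first to clear the last run.

3. Heat the column to 50 °C if its rating allows, since this helps break up aggregates.

4. Keep 0.1% TFA, hold at 30% acetonitrile for five minutes, then run 40 to 80% over 40 minutes and finish at 95%.

5. Collect 20 to 30 second fractions and check them by analytical HPLC or LC-MS before pooling. Expect starting material first, then product, then anything doubly acylated. If that works, go up to 10 mg per run.

Before then, take another look at the MALDI, ideally beside the starting peptide. A ladder spaced by 44 Da means the PEG is polydisperse, or that you have PEG contamination. With a polydisperse spacer, even good product will stay broad, so your 70% may be misleading, and the lasting fix is a discrete PEG spacer. Peaks 238 Da above the product mean a second palmitoyl group, probably on the N terminus or another lysine. Don't judge the amount of starting material by MALDI, because it may ionize much better than the product.

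If a small load still gives a hump and there is no ladder, switch solvent B to equal parts acetonitrile and isopropanol with 0.1% TFA, lowering the flow for the extra pressure. Keep any side fractions you still have from the last run, as the later ones may hold good product.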